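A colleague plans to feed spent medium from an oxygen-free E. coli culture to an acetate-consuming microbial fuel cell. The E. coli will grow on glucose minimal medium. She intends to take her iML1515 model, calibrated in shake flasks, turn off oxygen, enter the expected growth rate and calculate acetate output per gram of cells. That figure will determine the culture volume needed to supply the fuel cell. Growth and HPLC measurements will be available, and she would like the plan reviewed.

The plan needs a test of ATP maintenance before any vessel is chosen. Fermenting cells release acetate as they make ATP, so an overstated energy demand inflates acetate per gram of biomass and could leave the fuel cell underfed.

The risk is real. In glucose-grown NCM3722 derivatives, iML1515 maintenance fits approach 70 mmol ATP/gDW/h in fast aerobic growth, whereas anaerobic fits are close to 20 and barely depend on growth rate. The picture varies between laboratories, so her own strain should decide the matter.

She should measure growth, glucose uptake and succinate release in one rapidly growing anaerobic culture. With oxygen off and growth and succinate constrained, she should compare the model's lowest glucose uptake with the observed rate. If they agree within error, her calibration can stand for that condition. If not, she should measure several growth rates and refit both the per-growth and constant maintenance terms to reproduce uptake.

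She should then recalculate acetate output, confirm it by HPLC, and size the culture from that figure.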